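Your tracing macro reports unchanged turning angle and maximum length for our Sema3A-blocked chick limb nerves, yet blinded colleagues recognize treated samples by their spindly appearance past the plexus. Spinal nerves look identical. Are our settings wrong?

Your settings are probably fine, but angle and maximum length miss thickness, and a few correctly routed axons can preserve both. With Sema3A blocked, my first bet is defasciculation, followed by fewer axons leaving the plexus, perhaps because some stall there.

In Fiji, draw transverse line profiles on unsaturated sum projections at fixed distances beyond the plexus. Record fascicle number, width and background-subtracted integrated signal, normalized to the spinal nerve. Width alone is unreliable because these nerves branch. More, thinner strands with preserved total signal suggest defasciculation, while reduced signal suggests fewer axons. If it's unclear, compare neurofilament-stained cross sections. If axons are missing, check for stalling by labeling sparsely and looking for endings clustered at the plexus.

Use stage-matched embryos as your replicates, and check that the macro's threshold isn't erasing faint branches. Have your colleagues grade spindliness from 0 to 3 as well, since blinded scores are usable data.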